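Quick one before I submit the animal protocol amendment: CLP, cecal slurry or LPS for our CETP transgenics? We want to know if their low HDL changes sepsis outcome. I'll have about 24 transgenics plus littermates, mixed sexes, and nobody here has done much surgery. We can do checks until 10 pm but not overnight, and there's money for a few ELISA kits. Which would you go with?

I'd use cecal slurry. It gives you live infection without CLP's surgical variability, whereas LPS only suits questions about endotoxin handling.

Freeze one batch in 15% glycerol and pilot roughly 0.5, 1 and 1.5 mg/g intraperitoneally in spare wild types, aiming for 30 to 50% mortality. Include buprenorphine, plus saline and imipenem (25 mg/kg) twice daily from 12 hours. Injecting around 9 pm should put the first deterioration in staffed hours. Specify humane endpoints, stricter at the last check, and follow for seven days.

Your 24 will only reveal a survival difference of about 40 percentage points, so run one sex-balanced cohort with temperature and clinical score as the main outcomes. Confirm low HDL beforehand, and buy IL-6 and corticosterone kits, since HDL supplies cholesterol for adrenal steroids. Low HDL doesn't always impair the adrenals, but if corticosterone during sepsis is lower than in littermates, plan a follow-up with steroid and vehicle arms in both genotypes.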